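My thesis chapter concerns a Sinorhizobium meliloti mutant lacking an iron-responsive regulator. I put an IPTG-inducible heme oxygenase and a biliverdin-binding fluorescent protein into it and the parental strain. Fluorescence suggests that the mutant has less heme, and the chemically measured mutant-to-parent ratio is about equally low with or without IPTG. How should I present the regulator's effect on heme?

For now, label it a difference between sensor-bearing strains. Matching ratios do not clear the sensor, since even background oxygenase consumes heme and might unbalance your mutant more than its parent. The deletion by itself could lower heme, leave it alone or raise it.

To find out, grow plasmid-free parent and mutant beside your two existing conditions, keeping medium and harvest time alike. Assay heme chemically per unit biomass in independent cultures. Plot all three mutant-to-parent ratios with confidence intervals, and present the plasmid-free one as the effect of losing the regulator.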